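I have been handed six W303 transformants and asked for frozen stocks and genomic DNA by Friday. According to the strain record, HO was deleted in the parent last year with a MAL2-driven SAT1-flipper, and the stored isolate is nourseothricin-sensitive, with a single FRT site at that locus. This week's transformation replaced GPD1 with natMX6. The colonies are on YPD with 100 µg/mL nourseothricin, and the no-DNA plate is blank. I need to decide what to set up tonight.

The mention of a flipper makes me check before reaching for culture tubes. While that cassette is integrated, with the Candida albicans MAL2 promoter driving FLP, S. cerevisiae grows poorly in nourseothricin broth. The promoter leaks even on glucose, and continual loss of the marker is the likely, though untested, explanation. For such a strain I would raise my cells on YPD plates with 10 or 75 µg/mL of the drug.

However, this parent is sensitive and has only the FRT scar, so FLP and its promoter are already gone. The resistance in my six clones comes from natMX6, which is stable and encodes no recombinase. Ordinary overnight cultures will do.

I will pick a well-separated colony of each into 5 mL of YPD with 100 µg/mL nourseothricin and shake at 30 °C, with the parent in a seventh tube as a drug control. Tomorrow I will freeze aliquots in 15% glycerol at −80 °C, extract DNA from the rest, and check both junctions and the loss of GPD1 by PCR.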